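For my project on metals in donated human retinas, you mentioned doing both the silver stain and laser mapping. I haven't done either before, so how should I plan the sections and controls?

I would use adjacent sections for the silver stain (autometallography) and laser ablation ICP-MS, and always map an unstained one, because staining adds silver and can remove other metals. The stain locates certain mercury, silver and bismuth deposits within cells, while mapping identifies the elements, including those the stain misses. Run both on every donor, because the stain is more sensitive but develops only reactive inorganic deposits, so either can be positive when the other is negative.

Start with formalin-fixed paraffin blocks, keeping the pigment epithelium and choroid attached and sampling the same central and peripheral regions in every donor. Cut serial sections at about 7 µm onto charged slides: one for haematoxylin and eosin, one for silver, one for mapping, one for a control developed without silver, and several spares. If zinc, copper or iron concentrations are the main interest, use unfixed frozen sections at 10 to 20 µm, since processing leaches and redistributes them.

Include a known positive in every staining run, such as tissue from a mercury-dosed animal, along with an unexposed negative. The section without silver matters especially in the eye, because melanin can resemble silver grains. Develop in the dark at 26 °C for about 60 minutes as a starting point, using very clean glassware and plastic forceps, then counterstain lightly.

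For mapping, dewax the sections, leave them uncoverslipped and photograph them first, as ablation destroys the tissue. Spots of 10 to 20 µm will separate the main layers, while 50 µm suits a quick survey. Measure phosphorus alongside your metals to outline the nuclear layers. Include gas blanks, bare slide and blank paraffin, and run a reference at the start and end to check drift. Add spiked gelatin standards of matching thickness if you need concentrations.

Maps give only candidates for the metal behind the grains. Before attributing grains to tissue silver, pretreat a spare section with potassium cyanide to remove silver, then stain it. Loss of grains supports silver, while persistence suggests mercury or bismuth. Do this under supervision, following your laboratory's cyanide procedures and keeping it away from acids, including the developer.

Pilot two or three donors before cutting the rest, then mix donor groups across batches and score them blind. Record age, smoking, eye disease, postmortem delay and fixation time, and ask the eye bank for a sample of its fixative to test for contamination.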